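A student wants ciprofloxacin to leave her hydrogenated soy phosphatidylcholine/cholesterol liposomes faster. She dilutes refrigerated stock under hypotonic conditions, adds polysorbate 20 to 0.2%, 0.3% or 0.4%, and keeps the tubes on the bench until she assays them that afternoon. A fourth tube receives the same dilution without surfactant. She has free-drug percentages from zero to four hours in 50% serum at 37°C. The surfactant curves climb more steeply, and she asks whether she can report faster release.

**Question 1. When would adding surfactant fail to give faster release, and does that apply here?**

The trouble arises when the mixture is frozen and thawed. Some surfactants, including polysorbate 80, then agglomerate the lipid even with sucrose present. Polysorbate 20 and Brij 30 tolerate freezing, but mainly contribute a burst of free drug. The drug still inside crystallizes, which lowers its dissolved concentration and roughly halves its release rate.

Her samples went from refrigerator to bench to assay. They were never frozen, so neither effect of freezing applies, and she can read the curves in the ordinary way.

**Question 2. How should she make the comparison?**

She should first check that the tubes are uniform and express free drug as a percentage of total drug in each. Next, she should plot each time course beside the surfactant-free control, which accounts for the dilution itself.

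For each tube, she then calculates 100 × (R30 − R0)/(100 − R0), where R0 and R30 are the percentages free at zero and thirty minutes. This gives the share of initially encapsulated drug that escaped during that interval. She reports R0 alongside it and repeats the calculation for later times. Values above the control's by more than the assay's variability indicate faster release.

**Question 3. What can she conclude, and what comes next?**

She can report the steeper curves as faster release, using those values to state the size of the effect. Adding 0.2–0.4% polysorbate 20 under hypotonic conditions to a liquid preparation is an appropriate way to achieve it. She should choose the concentration closest to her target, confirm it with independent preparations, and limit her claim to this formulation in vitro. She has no need for a freezing screen or a frozen control.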